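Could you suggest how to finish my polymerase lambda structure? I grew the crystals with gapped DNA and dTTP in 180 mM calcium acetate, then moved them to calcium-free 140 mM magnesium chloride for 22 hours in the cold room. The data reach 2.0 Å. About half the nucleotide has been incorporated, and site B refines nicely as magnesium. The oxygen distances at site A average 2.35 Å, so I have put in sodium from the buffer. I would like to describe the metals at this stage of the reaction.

Test a calcium/magnesium mixture at site A before accepting sodium. Your distances also suit calcium, which can still fill roughly three quarters of that site after a day in magnesium. Site B can exchange while site A lags behind. Your product accumulated over 22 hours, so it cannot identify the ion present at freezing.

Replace sodium with alternative calcium and magnesium ions at occupancies of 0.7 and 0.3. Refine with their sum at most one, loose distance restraints, and B-factors close to those of the ligands. Let site B and the product fraction refine independently, then repeat from other starting ratios.

As a cross-check, refine calcium alone to occupancy p. For a full site, the calcium fraction is about (18p − 10)/8, so 0.56 is compatible with none. Look for an anomalous peak too, trusting its absence only if sulfur or phosphorus peaks appear.

The starting ratio rests on limited evidence, so report your own approximate values. Sodium remains reasonable if these checks reveal no excess scattering.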